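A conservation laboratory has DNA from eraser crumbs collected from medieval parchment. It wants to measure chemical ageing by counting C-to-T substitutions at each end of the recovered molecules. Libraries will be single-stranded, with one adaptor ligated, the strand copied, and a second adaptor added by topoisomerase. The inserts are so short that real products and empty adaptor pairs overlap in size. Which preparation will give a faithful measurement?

Ageing converts cytosine to uracil, so the measurement requires uracil-bearing molecules to yield reads. Topoisomerase attaches the second adaptor to the original strand, leaving its copy incomplete. Consequently, destroying uracil-marked dimers with UDG/APE 1 before fill-in also endangers damaged inserts. Expect possible loss of 3′ C-to-T, although yield, mapping and, inexplicably, 5′ damage persist.

Dimer control must therefore spare uracil. Substitute an abasic dSpacer for the first adaptor's uracil, add neither enzyme, and copy and amplify with uracil-tolerant polymerases. Suppression weakens at minimal input. Support is thin, so check both ends in pilot reads.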